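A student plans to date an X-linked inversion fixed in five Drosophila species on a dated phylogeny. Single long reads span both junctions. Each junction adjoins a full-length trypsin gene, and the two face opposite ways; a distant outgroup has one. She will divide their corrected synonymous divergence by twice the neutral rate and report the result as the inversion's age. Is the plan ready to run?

Misassembly is the usual worry with similar sequences, but the spanning reads dispose of it. The weaker point is that she infers a history from an end state that two histories can produce. When changes made in succession look like a single change, the later one is credited with the age of the earlier.

Her calculation dates the copying of the trypsin gene. If the inversion came afterwards, she will place it too early, perhaps before the origin of species that never had it.

The plan is therefore not ready. An inversion that breaks between tandem duplicates separates and flips them, imitating the repair of staggered breaks. This is too common to reject on parsimony, and the duplicates may have arisen after the outgroup diverged. She should first bracket the inversion between the five carriers' common ancestor and their split from the closest noncarrier. She should then align the junctions with the uninverted region, looking for co-duplicated intergenic DNA and truncated genes. Only with that structure, and a date consistent with the bracket, should she assign one age to both events. Otherwise she reports the bracket, with copy divergence as a rough upper limit.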